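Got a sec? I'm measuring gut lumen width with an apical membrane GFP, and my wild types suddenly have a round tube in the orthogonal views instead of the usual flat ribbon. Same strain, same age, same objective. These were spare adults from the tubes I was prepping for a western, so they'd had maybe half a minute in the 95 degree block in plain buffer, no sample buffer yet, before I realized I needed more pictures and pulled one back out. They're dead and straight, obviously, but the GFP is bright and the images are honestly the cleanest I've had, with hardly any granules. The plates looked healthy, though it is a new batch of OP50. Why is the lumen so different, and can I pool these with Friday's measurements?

The heat almost certainly changed the lumen, so don't pool these with Friday's. Brief heating at 95 degrees fixes the worms straight and rounds the ribbon into a tube. It also nearly eliminates granule autofluorescence, for unknown reasons, while membrane-anchored GFP generally stays bright and in place. That explains your clean images, and it's a useful way to see a faint membrane reporter if you check the pattern against live siblings. Lumen width has to be measured live.

Pick live adults of the same age from those plates and mount them exactly as on Friday, including the anesthetic and pad. Ten should show whether the ribbon is back, and you can pool those if a comparison with Friday's looks consistent.

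I'd only suspect the new OP50 if live worms are round too. In that case, look for bacteria packing the lumen and compare animals raised on the old batch or a fresh streak.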